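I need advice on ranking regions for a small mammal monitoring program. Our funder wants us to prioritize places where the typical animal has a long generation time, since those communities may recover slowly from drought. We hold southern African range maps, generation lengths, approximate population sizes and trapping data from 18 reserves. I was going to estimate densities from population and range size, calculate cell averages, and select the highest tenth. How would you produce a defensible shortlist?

Your shortlist depends on the weights behind those averages, so settle them first. A range-wide density can badly misstate local numbers, promoting a whole region because of one species that is actually uncommon there. Plain species averages are usually a safer start, since they lose little when commonness and generation length are unrelated.

Build elevation-trimmed species lists on equal-area cells, retaining mammals with unknown populations. Score each cell as the sum of log generation lengths divided by its species count.

Next, correlate log abundance with log generation length within each reserve. Strong correlations signal bias in those scores. At widely separated, held-out reserves, compute means weighted by effort-corrected catches and regress the scores on them. Compare R² and slope with your density version on matching species, and use density only if it validates better. This advice rests on winter birds and needs that test in mammals.

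Then rank the cells. Expect high values to be understated, so avoid absolute cutoffs, and survey leading candidates before committing funds, especially if both maps validate poorly.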